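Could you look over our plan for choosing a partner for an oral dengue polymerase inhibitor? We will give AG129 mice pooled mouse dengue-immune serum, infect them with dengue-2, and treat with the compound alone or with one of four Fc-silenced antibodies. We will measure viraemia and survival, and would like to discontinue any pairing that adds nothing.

Add a human serum arm before discontinuing anything. Given alone in such mice, some Fc-silenced antibodies fail against one mouse serum but protect against a human one. Whether your compound or its combinations behave similarly needs testing.

Find the enhancement peaks of your pool and two or three human sera on K562 cells, preferably all immune to the same serotype other than dengue-2. At each peak and threefold either side, test the antibodies at 1,000 ng/mL beside a strong antibody and a nonbinding control. Cutting infection below roughly half the serum-only value is a tentative pass. Retain any antibody that passes where the control does not, and rank by neutralization as well as this suppression. Give the inhibitor its own concentration series with a viability readout, since the antibody threshold was not meant for small molecules.

Then test the retained pairings and each single agent in mice under both sera, with vehicle, nonimmune-serum and nonbinding-antibody controls. Develop pairings that add protection under both, and keep those that help under only one as backups.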